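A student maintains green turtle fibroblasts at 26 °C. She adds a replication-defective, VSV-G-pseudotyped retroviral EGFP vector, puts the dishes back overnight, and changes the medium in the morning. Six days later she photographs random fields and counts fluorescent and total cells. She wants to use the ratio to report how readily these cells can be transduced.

Calling that ratio the cells' limit would confuse their susceptibility with the infection conditions. Suppose each cell encounters m particles on average, each succeeding independently with probability s(T) at infection temperature T. The labelled fraction is then p = 1 − exp(−m·s(T)). Mammalian vectors succeed less often at 26 °C, lowering p. Once integrated, however, the gene persists after cooling, so only infection needs warmth. She should therefore infect at 37 °C for 12–20 hours, replace the medium and resume culture at 26 °C. Evidence is sparse, so she should check labelling and survival against matched dishes at 26 and 30 °C.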